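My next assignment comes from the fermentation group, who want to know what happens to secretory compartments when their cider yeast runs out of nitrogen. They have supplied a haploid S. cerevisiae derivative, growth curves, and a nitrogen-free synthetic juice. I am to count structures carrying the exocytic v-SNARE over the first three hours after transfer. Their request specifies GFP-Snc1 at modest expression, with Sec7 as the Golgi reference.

I should not let Snc1 speak for both paralogs. In acetate starvation, weakly expressed GFP-Snc1 goes diffuse in nearly all cells while GFP-Snc2 stays bright on a remodeled trans-Golgi network. If that happens here, I could report the loss of compartments that are still present. That knowledge comes from one background and one medium, so I need to compare both in juice.

I will build two strains, each with one N-terminal GFP on SNC1 or SNC2, at the native locus under the SED5 promoter. Both will carry Drs2-3xmCherry. Drs2 is embedded in the membrane, whereas Sec7 is peripheral and might be released by starvation.

I will image growing cells, then early and late nitrogen-starved cells, with 2% potassium acetate as a reference condition. From whole-cell stacks taken about ten seconds apart, I will score how many cells have foci in each channel before testing overlap. If only Snc2 remains on Drs2 foci, I will use it for the counts, without concluding that Snc1 has stopped working.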